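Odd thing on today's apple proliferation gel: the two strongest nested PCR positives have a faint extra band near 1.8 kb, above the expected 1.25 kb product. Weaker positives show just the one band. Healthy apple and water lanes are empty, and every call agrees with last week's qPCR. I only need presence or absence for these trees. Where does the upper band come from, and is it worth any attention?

The upper band is almost certainly your first-round product, and it needs no attention. If your outer primers are P1/P7 or a similar pair, their amplicon is about 1.8 kb. Strong positives make so much of it that the amount transferred, plus a little further amplification by leftover outer primers, shows on the nested gel. Weaker samples make too little to see.

With empty healthy and water lanes and full agreement with the qPCR, you can score both trees positive on the 1.25 kb band and report the results without repeating anything.

If you ever want a cleaner gel for a figure, dilute the first-round product from strong samples 1:100 or more before nesting. Keep your usual dilution for routine testing, so that you still catch the weak positives.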